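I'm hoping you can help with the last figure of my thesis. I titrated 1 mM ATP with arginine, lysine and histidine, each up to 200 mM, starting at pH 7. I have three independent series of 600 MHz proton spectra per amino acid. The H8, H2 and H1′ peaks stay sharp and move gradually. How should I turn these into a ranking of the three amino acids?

Fit a shared dissociation constant (Kd) for each amino acid, once you have checked that the protons can reasonably be combined. Choosing H8 alone could give a different order from choosing H2. Averaging separate constants is also risky, because the wildest often come from tiny or almost straight curves.

1. Tabulate every resolved, nonexchanging proton. Note that none reports directly from the phosphates.

2. Fit each to δ = δ₀ + Δδmax·L/(Kd + L), where L is amino acid concentration. Should Kd approach your ATP concentration P, replace the fraction with [S − √(S² − 4PL)]/(2P), where S = P + L + Kd.

3. Look for saturation. Straight lines give only Δδmax/Kd and cannot be ranked. Before believing an early plateau or an odd proton, check pH, metal contamination and reference drift.

4. Expose unstable fits by refitting several hundred times with varied starting values and one random point missing. Take confidence intervals from your replicates or a bootstrap, since those refits understate uncertainty.

5. Make the central decision by plotting each proton's log Kd against its largest shift change. If the large, saturating shifts agree, fit the curves together with one Kd, giving each its own δ₀ and Δδmax. Show the individual values in your figure too. Suspect conflict among those strong curves if intervals for their log Kd differences exclude zero or the joint fit leaves systematic residuals. Where they conflict, report an apparent Kd for each proton.

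6. Rank about 10,000 draws from the bootstrap distributions and count how often each amino acid takes each place.

7. Rerank without each proton in turn. Claim only orders that hold throughout, and otherwise name the proton on which the order depends.

Pooling has not been validated for amino acids binding nucleotides, so support any central thesis claim with a second technique.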